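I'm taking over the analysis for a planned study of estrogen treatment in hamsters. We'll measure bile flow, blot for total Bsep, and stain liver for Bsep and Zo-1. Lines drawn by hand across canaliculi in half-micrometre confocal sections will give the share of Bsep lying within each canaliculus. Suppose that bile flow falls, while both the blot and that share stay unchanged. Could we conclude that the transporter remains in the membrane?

That would be a negative claim resting on a region that is sampled differently by every cut. If an optical section can pass through either stained material or a hole, the readings scatter for reasons unrelated to treatment, and a real shift can pass for no change.

The holes here are open lumen, and the stained material is microvilli. A control canaliculus cut through its lumen could resemble a treated one that has lost Bsep. That explanation is only probable, but in rats the hand-drawn inside fraction can certainly miss real retrieval. I have to suspect the same in hamsters, so I couldn't draw the conclusion. We might go looking for an inhibited transporter when it had actually moved, and a blot of total protein wouldn't tell us.

The better test is Bsep on the tight junctions divided by Bsep in the adjacent cytoplasm, with the center left out altogether. I'll pick profiles with twin Zo-1 peaks, equal to within 15%, and adjust the spacing limits to hamster canaliculi. Across both sides, I'll total the 0.5 µm windows on the peaks, then divide by the total from the following 0.5 µm and a deeper 1 µm window. Animals will be the replicates. I'll argue against substantial retrieval only if this ratio holds steady, with a narrow confidence interval, while falling in hamster tissue where retrieval is known to occur.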